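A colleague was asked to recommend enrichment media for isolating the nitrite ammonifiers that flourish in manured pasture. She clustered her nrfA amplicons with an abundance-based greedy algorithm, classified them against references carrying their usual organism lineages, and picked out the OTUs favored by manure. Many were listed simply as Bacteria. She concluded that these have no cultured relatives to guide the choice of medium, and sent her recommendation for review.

Closely related nrfA sequences can belong to different phyla. An OTU may therefore have excellent cultured matches yet stop at Bacteria because their votes disagree. Before choosing media, she should assign each reference copy its gene clade from a protein tree, prefix every rank (`CladeX_Bacteria;CladeX_Phylum;` and onward), and classify again. Support can then gather on a clade, whose cultured members offer leads, although a shared clade doesn't guarantee shared growth requirements. She should also recluster with OptiClust, since greedy OTUs can blur manure responses, and verify her candidates on the tree.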